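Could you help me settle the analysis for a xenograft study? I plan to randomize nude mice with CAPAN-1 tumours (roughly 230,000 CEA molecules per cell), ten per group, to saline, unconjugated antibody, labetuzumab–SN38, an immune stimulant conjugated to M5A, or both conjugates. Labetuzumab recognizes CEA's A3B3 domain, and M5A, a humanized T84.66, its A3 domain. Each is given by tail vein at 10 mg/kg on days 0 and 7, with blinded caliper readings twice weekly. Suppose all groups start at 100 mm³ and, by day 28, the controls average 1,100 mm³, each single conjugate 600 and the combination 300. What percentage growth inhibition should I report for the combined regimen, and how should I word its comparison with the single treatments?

Since all groups start at 100 mm³, calculate inhibition from the volume gained. Controls gain 1,000 mm³, each single conjugate group gains 500, and the combination gains 200. Inhibition is therefore 100 × (1 − 200/1,000), or 80%, for the combination and 50% for each single conjugate. Using final volumes would give 73% and 45%, so state your formula and name saline as the reference.

Both antibodies bind the same part of CEA, which raises the possibility that they compete. Sharing a domain does not necessarily mean overlapping epitopes, but even if they do overlap, competition would most likely reduce delivery of each payload and make the combination's advantage harder to see. You would have observed that advantage anyway, with each conjugate at the same dose as when given alone. Any competition is part of how the regimen performs, so it changes neither the percentage nor the comparison.

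For the wording, two independently acting treatments that each leave 50% of control growth would together leave 25%, giving 75% inhibition. That predicts a final volume of 350 mm³, and your 300 is well within ordinary xenograft variation of it. The result supports added benefit without establishing synergy.

Compare the combination directly with each single conjugate, using a mixed model of log tumour volume over time and adjusting for the two comparisons. Whether you can say "significantly" will depend on the variation among mice.

I would report: "At day 28, the combined regimen inhibited tumour growth by 80% relative to saline, corrected for baseline volume, compared with 50% for either conjugate alone. Mean tumour volume with the combination was half that with either single conjugate (300 versus 600 mm³)." Add the confidence intervals and adjusted P values to those sentences.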